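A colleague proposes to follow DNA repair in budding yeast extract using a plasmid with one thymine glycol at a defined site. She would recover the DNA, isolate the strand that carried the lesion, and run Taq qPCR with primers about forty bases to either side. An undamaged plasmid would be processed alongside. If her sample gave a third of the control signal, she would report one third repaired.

Flanking primers are the natural first choice, but any copying through the lesion would count as repair. In synthetic hairpins, discrimination is better, reaching roughly 50-fold, when a primer overlaps thymine glycol and finishes one base beyond it. That advantage isn't established for her plasmid.

She should test primers finishing several bases early and at −1, 0, +1 and +2 relative to the lesion. Using non-proofreading Taq and gradually falling annealing temperatures, she should amplify equal amounts of damaged and undamaged template, normalized to a lesion-free amplicon. She should then adopt the best discriminator that still amplifies undamaged DNA well.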